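Dear student,

A soybean lectin, a sugar-binding protein, stops gripping certain sugar chains once fucose is attached. People engineering plants to attach it are tempted to score all lost binding as success. However, chains missing the sugar that the lectin recognises also fail to bind, so the wanted product is overestimated.

Microbiologists can likewise count all the glucose vanishing from a Burkholderia culture as consumed, when much has merely become gluconate and is still in the broth. Each measurement has two ways of arising, and its reader remembers only one. Now to your plan.

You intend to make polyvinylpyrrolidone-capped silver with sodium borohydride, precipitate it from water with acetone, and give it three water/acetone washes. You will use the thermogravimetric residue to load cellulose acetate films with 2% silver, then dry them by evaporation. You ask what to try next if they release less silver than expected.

Your residue can also arise in more than one way, and a balance will sum the contributions without telling you. Silver corresponds to the finished chains, or the sugar really eaten. Any salt left in the pan corresponds to the defective chains, or the gluconate. You could spend weeks adjusting the films' porosity when they simply contain less silver than you think.

The salt to look for is sodium borate, formed from your borohydride. Acetone can bring it down with the particles, and heating only dehydrates it, so the residue sets an upper limit on silver. Don't count on further washes, since it can outlast six.

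First digest some weighed powder in nitric acid and titrate the silver with thiocyanate. If there is less than the residue implies, test for boron and sodium. Should they turn up, dialyse against plain water and assay again. Then recast, dividing your target silver mass by the latest measured fraction.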